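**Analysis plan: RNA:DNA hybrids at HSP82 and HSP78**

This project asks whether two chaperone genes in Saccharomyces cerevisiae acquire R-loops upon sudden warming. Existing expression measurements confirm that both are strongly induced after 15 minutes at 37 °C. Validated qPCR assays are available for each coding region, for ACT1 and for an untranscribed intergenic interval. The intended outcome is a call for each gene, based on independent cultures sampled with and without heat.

**Assay choice.** The primary measurement will be crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP). S9.6 DRIP can fail to register acutely induced hybrids, probably through their loss from unfixed DNA. A negative DRIP result will therefore not count as absence, even alongside a successful control locus.

**Cultures.** Strains bearing tet-off FLAG-RNase H1 or empty vector will leave 5 µg/mL doxycycline 16 hours before collection. At OD600 0.5, cultures grown at 25 °C will either remain there or receive one volume of 49 °C medium and spend 15 minutes at 37 °C.

**Fixation.** Any sample pelleted before fixation will be excluded. Twenty OD units will be crosslinked at culture temperature (1% formaldehyde, 100 mM potassium phosphate pH 7.5, 10 minutes), quenched with 0.27 M glycine, washed cold and frozen.

**Recovery.** Cells will be bead-beaten in 1 mL of buffer containing 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. Following sonication and clearing (2,500 × g, five minutes), 2% will be retained as input and the remainder mixed with 25 µL anti-FLAG agarose (4 °C, overnight). Beads will receive two washes apiece in lysis buffer, that buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, followed by one in TE. DNA will be eluted (TE, 1% SDS, 65 °C, 10 minutes), treated with proteinase K and 250 mM NaCl (one hour at 42 °C, 30 minutes at 65 °C) and purified for qPCR.

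**Decision rule.** Percent input will be estimated as 2 × 2^(Ct_input − Ct_IP), without normalization to ACT1, which warming may repress. A positive call requires a heat-dependent increase above both the intergenic interval and the induced empty vector, the control for high-expression artifacts.

**Limitations.** Binding reports hybrids indirectly, the active enzyme may deplete them, and superiority to DRIP is not established at these loci. Follow-up will test an associated phenotype for enhancement in a THO mutant and suppression by RNase H1 overexpression.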